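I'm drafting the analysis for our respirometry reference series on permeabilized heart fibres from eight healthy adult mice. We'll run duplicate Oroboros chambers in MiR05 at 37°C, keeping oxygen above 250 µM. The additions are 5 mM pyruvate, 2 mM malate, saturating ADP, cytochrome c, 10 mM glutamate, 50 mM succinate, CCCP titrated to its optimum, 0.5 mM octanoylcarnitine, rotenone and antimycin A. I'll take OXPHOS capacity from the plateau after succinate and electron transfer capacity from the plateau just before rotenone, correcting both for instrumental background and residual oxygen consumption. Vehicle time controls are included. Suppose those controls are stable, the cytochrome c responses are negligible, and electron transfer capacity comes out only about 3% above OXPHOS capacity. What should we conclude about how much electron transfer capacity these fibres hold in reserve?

A gap of 3% could mean either that there is little reserve or that the uncoupled rate was held down, and your design excludes most causes of the latter. Oxygen above 250 µM makes a diffusion ceiling in well separated fibres unlikely. Stable time controls argue against rundown, and negligible cytochrome c responses argue against outer membrane damage. Titrating CCCP to its optimum covers both insufficient uncoupling and inhibition, and there is no oligomycin present to depress the maximum.

Substrate supply also looks adequate. Pyruvate, malate, glutamate and succinate feed complexes I and II together. Malate can restrain succinate oxidation, but 50 mM succinate should largely overcome that competition, and both plateaus share those concentrations.

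The one asymmetry is that octanoylcarnitine is present only for the electron transfer measurement. An extra electron source would ordinarily widen the gap, so it is an unlikely explanation for a small one. Acylcarnitines can inhibit at high concentrations, but that is chiefly a concern with long chains, and you are using a medium chain in a medium containing albumin. Any appreciable inhibition would also be plain in your traces as a fall from the CCCP plateau.

The result is physiologically reasonable, too. Uncoupling produces a large rise only when ATP synthase and the nucleotide and phosphate carriers limit flux. Mouse heart sustains very rapid ATP turnover, and its phosphorylation system can plausibly keep pace with almost everything the respiratory chain delivers.

I would go ahead with the analysis and conclude, with good confidence, that these fibres have little or no electron transfer capacity beyond OXPHOS capacity under these conditions. Report the ratio of OXPHOS to electron transfer capacity, about 0.97, with its confidence interval across the eight mice after averaging duplicate chambers, since 3% may be indistinguishable from zero.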